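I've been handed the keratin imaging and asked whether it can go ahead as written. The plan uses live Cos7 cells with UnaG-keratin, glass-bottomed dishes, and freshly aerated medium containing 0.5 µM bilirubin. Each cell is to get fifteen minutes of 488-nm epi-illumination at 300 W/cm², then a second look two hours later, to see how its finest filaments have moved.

Aerating sounds sensible twice over, since cells breathe and this label needs oxidation to blink. But I'm supplying one reactant generously while driving its reaction with very strong light. An off-switch pushed that hard closes before much signal gets out, and the same conditions probably load a cell with reactive oxygen species.

For us, that means bilirubin oxidized early and fine filaments lost among undetectably dim events. Worse, prolonged light at this intensity freezes unprotected cells while leaving them looking whole. I could return after two hours and report that keratin hardly moves.

So it isn't ready. Would removing oxygen abolish the blinking? I couldn't have worked that out from the mechanism, but with glucose oxidase, catalase and bilirubin, UnaG is known to blink for over 15 minutes. It goes dark about five times more slowly, giving more photons each time. Cos7 cells also survive beyond three hours after our dose, which covers the second look.

I'll substitute phenol-red-free DMEM with 2% glucose and 75 mM HEPES at pH 8, adding 560 µg/mL glucose oxidase, 400 µg/mL catalase and the bilirubin at the last moment. After illumination I'll put back growth medium, and check intracellular movement against unlit cells before trusting any displacement.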